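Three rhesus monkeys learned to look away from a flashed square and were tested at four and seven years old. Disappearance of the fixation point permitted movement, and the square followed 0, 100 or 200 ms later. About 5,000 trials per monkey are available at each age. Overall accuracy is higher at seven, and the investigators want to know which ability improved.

Begin with one trial. The square can influence the choice only during t = saccade onset − cue onset.

When t is tiny, the monkey guesses, so accuracy A(t) is 0.5. Near 100 ms, the visual signal attracts gaze before the rule takes effect, pushing A below 0.5. Later the rule prevails, and A approaches 1 − L, where L is the lapse rate.

If p(t) is the distribution of these times, then

overall accuracy = ∫ A(t) p(t) dt.

Weaker capture, fewer lapses or simply later responses can therefore produce the same gain. Separating them requires estimating A(t) itself.

That demands trials at small t, which is why the go signal must precede the cue and fast guesses must stay in. For each monkey and age, calculate correct / (correct + errors) in sliding 30 ms bins and fit a curve that allows a dip. Its rising 75% crossing measures recovery, its early deficit below 0.5 measures capture, and its plateau alone gives L.

Evidence for this shape varies between labs, so inspect your curves before scoring them.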